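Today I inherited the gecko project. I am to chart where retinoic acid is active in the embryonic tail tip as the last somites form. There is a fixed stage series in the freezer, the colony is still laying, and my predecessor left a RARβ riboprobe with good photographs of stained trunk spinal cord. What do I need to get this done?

I should choose my readout by blocking signalling in the tail tip itself. Those trunk photographs cannot establish sensitivity there. In late chick tailbuds, RARβ stays faint during active signalling while Crabp2 reports it, possibly because Crabp2 uses DR1/DR2 response elements and RARβ uses DR5.

I'll clone gecko Crabp2, culture matched tips with vehicle or RAR and RXR antagonists, and stain for both genes, developing treated and control samples together. Only a target whose tip staining drops goes on my chart. Geckos may differ from chicks, so Crabp2 has to pass too.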